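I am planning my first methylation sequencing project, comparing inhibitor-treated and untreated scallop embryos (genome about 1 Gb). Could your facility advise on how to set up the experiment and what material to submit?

We'd suggest whole-genome enzymatic methyl sequencing (EM-seq) on at least four independent crosses, each split between inhibitor and vehicle. It tolerates low input, and pairing helps control for scallops' high genetic variation.

- Pilot several inhibitors at three or four doses first, since cytidine analogs can harm embryos without demethylating them. Include zebularine (10 to 100 µM) and the non-nucleoside GSK-3484862 (around 5 µM), though neither is guaranteed in scallops. Around 1× coverage is ample to confirm a global methylation drop before you pay for depth. A small, scattered loss may need more crosses and yield no significant differentially methylated regions.
- Collect at matched developmental stages, recording survival and abnormalities. Start with several thousand embryos per sample, more for early cleavage, and do a trial extraction.
- Wash away excess sperm, pellet, remove the seawater and snap freeze. Keep a backup, plus a pellet for RNA.
- Submit ideally 100 to 200 ng of RNase-treated DNA per sample, measured by Qubit, in 10 mM Tris. Inputs down to 10 ng are workable.
- Plan on 150 base paired reads and about 30 Gb per sample, aiming for 15 to 20× usable coverage. Include unmethylated lambda and methylated pUC19 conversion controls.
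- Save tissue from the parents, since C to T variants can masquerade as unmethylated sites.

If you only need global methylation, shallow sequencing alone will do. Nanopore is better for repeats, provided you can obtain about a microgram of long DNA. With your samples, please send the species, reference assembly and a sheet listing cross, treatment and stage.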